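The floppy tail of a receptor, modelled alone in AlphaFold 3, sometimes lands in the cavity meant for a signalling partner. It probably props the receptor open. Erasing the tail afterward leaves the shape unchanged, so it must be omitted before prediction. When a system furnishes its own substitute for an input, the reference state shifts, and late corrections may fail.

Consider a case from the bench.

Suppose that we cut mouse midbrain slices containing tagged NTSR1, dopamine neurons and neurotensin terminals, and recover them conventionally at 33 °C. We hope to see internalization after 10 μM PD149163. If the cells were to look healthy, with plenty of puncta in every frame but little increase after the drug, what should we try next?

This preparation also carries a substitute for the input, although the mechanism differs. Neurotensin, probably released by slicing, stands where the tail did, and internalized receptors are the lasting distortion. More agonist cannot recruit receptors that have already left the surface, and subtracting baseline puncta won't restore them. The drug would still seem weak.

Intervene earlier. Cut fresh slices, and recover and hold them in 1 μM SR48692. Remove this reversible antagonist only at imaging, acquire a drug-free baseline, and repeat the same agonist dose, which is enough to work despite carryover. Follow each slice for an hour against its own starting count.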